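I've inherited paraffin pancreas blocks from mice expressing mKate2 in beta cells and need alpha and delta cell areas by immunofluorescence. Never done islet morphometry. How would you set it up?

I'd stain glucagon, somatostatin and insulin together, scan whole sections and measure positive area in QuPath. mKate2 can stay fluorescent through paraffin processing, so keep glucagon and somatostatin out of the red channel, where the abundant beta cells could inflate their areas severalfold. Before choosing dyes, image a dewaxed, DAPI-only section in every channel, alongside reporter-negative pancreas at the same settings. Use insulin to identify beta cells, since heat retrieval may weaken the reporter.

- Cut 4 to 5 µm sections at three to five levels per mouse, at least 200 µm apart.
- Dewax, retrieve in pH 6 citrate at 95°C for 20 minutes, and block in 5% donkey serum.
- Incubate overnight at 4°C with rabbit anti-glucagon, rat anti-somatostatin and guinea pig anti-insulin, starting at datasheet dilutions.
- Apply highly cross-adsorbed secondaries at 1:500 for an hour, then DAPI. Use 488 for glucagon, 647 for somatostatin and 555 or 594 for insulin, where surviving mKate2 simply marks the same cells.
- Scan at 20x with fixed exposures. Set thresholds blinded, using a no-primary control, and exclude autofluorescent red blood cells. Check that control for mKate2 bleed-through into 647.

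Report each hormone as a percentage of both islet and total pancreas area, with one value per mouse. Aim for at least 50 islets each, including small ones. Converting to cell mass requires the original pancreas weights.

Pilot one spare block first, since inherited tissue varies in fixation. If autofluorescence overwhelms the signal, chromogenic staining on adjacent sections works well for area measurements.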